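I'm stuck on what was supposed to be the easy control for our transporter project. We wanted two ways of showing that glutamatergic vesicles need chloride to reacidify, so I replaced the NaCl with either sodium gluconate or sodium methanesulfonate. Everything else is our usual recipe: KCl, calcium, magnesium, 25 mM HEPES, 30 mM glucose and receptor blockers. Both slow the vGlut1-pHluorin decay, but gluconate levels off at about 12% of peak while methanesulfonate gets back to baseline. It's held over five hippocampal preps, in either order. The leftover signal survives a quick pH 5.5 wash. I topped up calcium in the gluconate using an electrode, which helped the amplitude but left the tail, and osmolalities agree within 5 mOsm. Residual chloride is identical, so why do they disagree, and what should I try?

My best bet is trapped buffer: gluconate on top of your 25 mM HEPES. Endocytosis traps bath saline, and chloride normally leaves as glutamate enters. With little chloride, less glutamate enters to offset the charge of pumped protons, so the pump probably stalls early and buffering sets the final pH. Gluconate (pKa 3.7) adds a little buffering and methanesulfonate essentially none, so matching HEPES is not a sufficient control. Your acid wash places the tail inside, and 12% would correspond to roughly pH 6.3 if spread evenly.

1. Compare 5 with 25 mM HEPES in chloride and both substitutes, matching pH, osmolality and free calcium. Record for five minutes to confirm a true plateau. This is the most telling test: at 5 mM, I expect the gluconate tail to disappear while the slowing remains.
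2. Gluconate buffers weakly, so that may not be the whole explanation. If the tail persists, try another small anion, such as isethionate, and another bulky one, such as glucuronate, matching free calcium. A tail unique to gluconate suggests a side effect of that salt.
3. Shorten the train. If the fractional tail disappears, suspect slowly acidifying bulk endosomes and use the milder stimulus.
4. Add back 10, 30 and 60 mM chloride to each substitute, looking for graded rescue.

Your control has largely worked, because both substitutes slow recovery. Report that shared effect and treat the plateau separately. It suggests that chloride speeds reacidification, but does not show that vesicles need it to finish. Before making that claim, measure the rate during a rapid acid quench just after the train, since ordinary decay also includes endocytosis.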